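Dear colleague,

A hurried biochemist, seeing an inhibitor stop amyloid clusters from puncturing vesicles, concludes that they arose on fibril surfaces, the route it blocks. Yet the inhibitor also neutralises finished clusters made from free protein. Whenever a reagent has two ways to erase a signal, the famous one collects all the credit. Now to your proposal.

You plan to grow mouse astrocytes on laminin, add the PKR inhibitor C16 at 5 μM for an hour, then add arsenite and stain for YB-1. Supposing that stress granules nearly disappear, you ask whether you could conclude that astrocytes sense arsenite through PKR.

You too would be naming a route from a vanished signal. Your granules correspond to the clusters and PKR to the fibril route, so any later interference with assembly would exaggerate PKR's role.

In rat kidney epithelial cells, this pretreatment nearly eliminates granules without reducing eIF2α phosphorylation, so the stressor's choice of kinase doesn't predict the outcome. C16, like actinomycin D, shifts nuclear HuR and TIA-1 into the cytoplasm, which may be why. I suspect the same in astrocytes, but you must check. Blot for phospho-eIF2α, and compare nuclear-to-cytoplasmic HuR ratios with vehicle, before and during stress. Persisting phosphorylation would place the block downstream or in parallel. If HuR moves, deplete PKR genetically before making any claim about it.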